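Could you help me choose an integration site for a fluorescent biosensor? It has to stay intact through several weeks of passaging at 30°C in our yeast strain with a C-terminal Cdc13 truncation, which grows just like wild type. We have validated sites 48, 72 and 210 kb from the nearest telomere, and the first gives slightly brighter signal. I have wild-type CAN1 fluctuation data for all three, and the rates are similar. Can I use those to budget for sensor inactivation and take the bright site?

Plan on the 210 kb site. Your wild-type rates probably understate inactivation at the other two. A capping mutant can grow normally while a small share of its cells expose more than 70 kb of highly mutable single-stranded DNA.

For a first budget, multiply the wild-type mutation rate by about four at 48 kb, two at 72 kb and one at 210 kb. If broken sensors are rare and confer no growth advantage, their fraction is roughly the inactivation rate times the number of generations. The bright site would therefore reach your tolerance in about a quarter of the time.

Those multipliers rest on a single allele and arm. If brightness is essential, measure CAN1 at all three sites in your mutant, with the native copy deleted. Keep stocks at 23°C, grow twelve or more cultures per strain at 30°C, and select at 23°C. Obtain each rate from μ = f/ln(Nμ), where f is mutant frequency and N is final cell count. Compare medians with 95% confidence intervals, using extra cultures at 72 kb, and update the budget.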